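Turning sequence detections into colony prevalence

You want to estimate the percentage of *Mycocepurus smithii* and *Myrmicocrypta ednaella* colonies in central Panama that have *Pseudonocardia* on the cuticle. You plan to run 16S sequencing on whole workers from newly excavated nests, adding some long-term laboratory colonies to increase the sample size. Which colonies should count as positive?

**Problem.** This design could give a high prevalence even if hardly any colony has a cuticular population. Both species are lower attines, which in the canal zone consistently carry *Pseudonocardia* in the gut and have little or none on the propleural (chest) plates. Laboratory colonies add another risk, since captive fungus farmers can bear surface bacteria not found on wild workers.

**Fix.**

1. Build the estimate from workers preserved in the field. Take both newly emerged ants and foragers from every nest.

2. Dissect plates and guts into different tubes with clean tools. For these species, this step matters most.

3. Sequence the fractions separately, with blanks. Skip culturing, which does not reflect natural abundance.

4. Divide colonies with plate signal clearly above the blanks by field colonies tested. Calculate gut prevalence separately. Describe negative plates as nondetections, because sparse bacteria or patches elsewhere may escape you.

5. Compare your figure only with published records sequenced from the cuticles of fresh field workers, setting aside any whose methods are unclear.

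6. Before using captive colonies as stand-ins, compare captive and field-preserved workers from the same few colonies. Sequence plates, remaining cuticle and guts separately, and require their *Pseudonocardia* to agree in sequence, location and approximate relative abundance. If they disagree or cannot be checked, leave them out.

**Why does this happen?** Grinding releases gut and surface DNA into one tube, and the gut forms are so similar to cuticular ones that they fall into the same 97% 16S cluster. A gut resident therefore looks like the familiar surface symbiont. As for the extra bacteria on captive ants, acquisition in the laboratory is the best guess, though growth of previously rare or gut bacteria has not been excluded.

**Decision.** Count a colony as positive only when its field workers' cuticle samples are positive, and report gut carriage in its own column.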